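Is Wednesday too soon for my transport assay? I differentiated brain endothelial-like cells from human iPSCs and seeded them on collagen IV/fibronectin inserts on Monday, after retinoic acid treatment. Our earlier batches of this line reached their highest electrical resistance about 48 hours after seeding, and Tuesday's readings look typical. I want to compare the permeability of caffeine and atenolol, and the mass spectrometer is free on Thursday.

Best answer: Wednesday is fine. A 48-hour assay causes trouble with brain endothelial-like cells made from mouse embryonic stem cells, which need about a week on inserts to tighten. Tested early, those monolayers can leak enough to hide differences between compounds. Your cells are human, and your own records put their peak at two days, as is common for such models. Waiting a week could mean missing their best barrier. Confirm the usual resistance on Wednesday morning, run both compounds alongside cell-free inserts, and keep your Thursday booking.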